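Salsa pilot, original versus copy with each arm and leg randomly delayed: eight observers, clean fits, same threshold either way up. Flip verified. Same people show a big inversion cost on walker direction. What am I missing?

Most likely it's because you delay whole limbs. That can give equal thresholds even when observers see a body, probably because both versions still look human and inversion degrades them alike.

Desynchronise the joints within each limb instead. Draw three time offsets and assign them to each limb's three dots in a fresh random order, reusing them across limbs. Staircase their range separately for each orientation. Inverted thresholds should be roughly double upright ones, but salsa may differ, so pilot both schemes.

If the cost is still missing, check these in order:

- Salsa limbs stop and reverse together on the beat, and losing that synchrony is equally visible upside down. Try delays of whole beats, so that rhythm survives but coordination is wrong.
- The edit may leave artefacts. Delaying raw positions can detach limbs from a travelling torso, while wrapping or interpolation can add jumps or smoothing. Remove overall travel first, cut from longer recordings, and process both versions identically.
- Observers may be learning the original. Use many excerpts, different ones in each interval, and give feedback only in practice.

The quickest test for these is to give each dot a random fixed position offset, the same in both versions, and rerun two or three people. If thresholds barely change, body form was never needed. Plotting limb lengths and dot speeds will then expose artefacts, and fresh excerpts will expose learning. If both checks are clean, suspect synchrony.

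Check the confidence interval on the inverted-to-upright threshold ratio too, since eight people could miss a modest cost. If nothing works, fall back on detecting the dancer among scrambled masking dots, which forces reliance on configuration.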